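Crush a piece of basalt, extract it, and you may get more out than you would after months of weathering, probably because the fresh faces are so reactive. Subtract that starting value to measure newly formed minerals, and you can end up with less than nothing.

Now think of a splicing experiment whose control insert happens to carry a suppressing motif. Every real suppressor is measured against another suppressor, and so looks idle. In both examples the chosen zero is already displaced toward the effect, and repetition leaves it there.

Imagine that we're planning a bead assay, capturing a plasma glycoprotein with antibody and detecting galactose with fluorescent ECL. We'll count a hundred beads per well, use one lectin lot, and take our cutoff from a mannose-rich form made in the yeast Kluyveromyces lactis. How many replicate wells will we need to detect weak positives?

That calculation depends on the gap between sample and control, and our yeast protein could be another fresh basalt. If it binds ECL, the gap narrows or reverses, and extra wells will only make us more confident in false negatives.

On antibody arrays, Pichia protein showing only high-mannose N-glycans can bind ECL more strongly than a galactosylated form. Labs don't all agree, and with another yeast on beads we have only grounds for suspicion. So run a pilot, titrating the yeast protein against beads given buffer alone. If it binds, it cannot define the cutoff.

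Include plasma protein treated with β1-4-galactosidase and a mock digest, verifying removal and equal capture. Put the cutoff three standard deviations above the digested mean, and calculate your replicates from the scatter and the gap between those two preparations.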